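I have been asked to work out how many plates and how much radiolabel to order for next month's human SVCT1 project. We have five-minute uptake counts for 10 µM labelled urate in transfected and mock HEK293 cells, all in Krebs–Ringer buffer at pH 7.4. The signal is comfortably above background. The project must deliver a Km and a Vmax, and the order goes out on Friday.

The order depends on the signal I can expect, and that depends on the buffer. With a Km around 1.5 mM, I need more urate than dissolves easily at pH 7.4. At pH 10, 1.5 mM is workable.

Should I budget for weaker uptake there? Urate's second pKa is near 10, so I could halve the signal for dianion formation, take off more for cell stress, and arrive at 40%. I would then order two and a half times the label for no good reason. That arithmetic assumes uptake follows bulk monoanion and peaks at neutrality, whereas five-minute SVCT1 urate uptake is about the same at both pH values. My planning figure is 100% of our present clearance.

The evidence rests on few replicates, so the first plates go to verification.

1. I will compare 10 µM labelled urate at pH 7.4 and pH 10 in sodium-matched Krebs–Ringer, using 20 mM CAPS for the alkaline buffer.
2. I will confirm that uptake is linear through five minutes and the cells stay intact.
3. I will calculate clearance as cellular counts/mg protein/min divided by counts/µL medium, subtract mock clearance at each pH, and put a confidence interval on the ratio.
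4. If the ratio is near one, I will run the series to 1.5 mM at pH 10. Otherwise, we report neutral clearance over the soluble range.
5. I will multiply clearance by concentration and fit v = Vmax × S/(Km + S). These will be pH 10 constants, since equal tracer uptake establishes only similar Vmax/Km. A Km near my top concentration will be poorly constrained.
6. I will reserve plates to cross-check affinity by urate inhibition of ascorbate uptake at pH 7.4.

Friday's order will cover these wells and their mock controls, allowing for clearance roughly halving near Km, with no extra allowance for pH.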